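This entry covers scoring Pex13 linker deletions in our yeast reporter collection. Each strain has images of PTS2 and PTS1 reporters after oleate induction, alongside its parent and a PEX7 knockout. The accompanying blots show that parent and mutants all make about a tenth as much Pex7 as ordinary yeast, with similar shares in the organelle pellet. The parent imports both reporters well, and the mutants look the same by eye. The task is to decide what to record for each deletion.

A hasty entry of "normal" based on bright puncta could overlook increased cytosolic signal, so the images need measuring. They do not need repeating in new strains. Normal-looking import is misleading when surplus carrier covers for a faulty transport cycle, and the remedy then is to lower the carrier and retest. This collection already has about a tenth of the usual Pex7, with a parent that still imports, so the ordinary comparison is appropriate.

1. Match each mutant to parent images from the same induction and microscope settings. Growth conditions and exposure can otherwise create differences unrelated to the deletion.

2. Check that the knockout has diffuse PTS2 signal and punctate PTS1 signal. This confirms that the reporter depends on Pex7 and shows what failure looks like.

3. Subtract background and exclude saturated cells, because both distort intensity ratios. Outline peroxisomes in the PTS1 channel so that organelles with little PTS2 cargo still count.

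4. Divide mean peroxisomal intensity by mean cytosolic intensity for each reporter in each cell. Using a ratio reduces the influence of reporter expression.

5. Summarize by independent culture and report the difference from the parent with its confidence interval. Cells from one flask are not independent replicates.

6. Read the channels together. A fall in PTS2 alone points to that pathway, whereas a fall in both suggests a general import problem.

7. Attach the existing blots. They document comparable carrier levels and give no sign that Pex7 accumulates on mutant organelles.

8. If both ratios match the parent within useful precision, record that the linker is not detectably required for import under these conditions, and state the Pex7 level. No further reduction is called for, since pushing the parent into failure would spoil the comparison.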